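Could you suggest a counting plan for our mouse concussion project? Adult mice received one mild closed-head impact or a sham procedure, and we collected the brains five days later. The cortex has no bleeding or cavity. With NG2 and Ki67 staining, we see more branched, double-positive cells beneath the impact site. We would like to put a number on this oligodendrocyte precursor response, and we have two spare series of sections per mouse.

Use the first spare series to stain Iba1 together with NG2 and Ki67. Dividing microglia can label for NG2 while remaining branched, even where there is no visible damage. If the impact stimulates them, your present count credits their response to oligodendrocyte precursor cells (OPCs). The evidence comes from irradiated rats, so your own sections must show how much this matters in concussed mice.

1. Image matched cortex in injured and age-matched sham mice at confocal steps of about 0.5 µm. Accept a marker only if it surrounds the Ki67+ nucleus.
2. Assign every Iba1+ cell to microglia or macrophages, whatever its NG2 signal. Keep nonvascular NG2+/Iba1− cells as presumptive OPCs.
3. In each group, find c, the fraction of NG2+/Ki67+ cells carrying Iba1. Multiply the uncorrected fold change by (1 − c_injured)/(1 − c_sham).
4. Stain the second series for NG2, Iba1 and PDGFRα. Almost all NG2+/Iba1− cells should express PDGFRα.

Present both dividing populations per cubic millimeter. Any claim about new oligodendrocytes would need separate evidence.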